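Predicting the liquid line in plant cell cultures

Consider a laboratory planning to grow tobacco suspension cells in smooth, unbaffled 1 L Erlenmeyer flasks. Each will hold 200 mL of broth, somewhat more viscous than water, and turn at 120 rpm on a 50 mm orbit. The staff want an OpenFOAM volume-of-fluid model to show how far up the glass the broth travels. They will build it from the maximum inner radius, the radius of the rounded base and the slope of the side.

Draw the wall so that its slope never jumps. Call the maximum inner radius R, the base corner radius r and the side's angle from vertical α. Carry the base arc past its widest point until it has turned 90° + α. Attach the cone there, at height r(1 + sin α) and radius R − r(1 − cos α).

Ending the arc at 90° looks almost identical but creates a crease. In OpenFOAM models of 40 mL of water in a 250 mL flask, at 250 rpm on a 25 mm orbit, this crease moves the wall by less than a millimetre yet drops the liquid's crest and tail by as much as 15 mm or so. It also puts a false shoulder in the outline. A tangent join removes that shoulder and most of the drop.

How much a larger flask of thicker broth is affected has not been established, but if it behaves similarly, a creased model would understate the broth's reach. Since the real glass is smooth and the correction is nearly free, mesh the tangent profile.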